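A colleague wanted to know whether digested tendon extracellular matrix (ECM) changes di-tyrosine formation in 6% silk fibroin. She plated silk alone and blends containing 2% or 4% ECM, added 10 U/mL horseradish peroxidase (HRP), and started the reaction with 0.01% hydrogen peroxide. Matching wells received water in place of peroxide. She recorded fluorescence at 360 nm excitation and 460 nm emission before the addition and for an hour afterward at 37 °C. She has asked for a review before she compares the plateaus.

Most people would begin by subtracting either the first reading or the water control. Both describe ECM that has not reacted. With HRP and peroxide together, ECM background can fall for around ten minutes, and the fall deepens with peroxide dose. Either subtraction would count that loss against crosslinking, even while the silk keeps every blend curve climbing.

Her plate lacks the wells that would reveal this, namely ECM alone with both reagents. I recommend repeating it as follows.

1. Plate 6% silk, both blends, and ECM alone at 2% and 4%, all with identical HRP and peroxide doses. Add ECM without HRP to track drift.
2. Read just before peroxide, right after it, and at intervals of five minutes or less. F(0) is the earlier reading if dilution is negligible, and otherwise the one right after addition.
3. Calculate F(t) − F(0) to get S(t) for silk and B(t) for each blend.
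4. Average the ECM-only traces for each batch and concentration, and locate the time of the minimum, tmin.
5. From then onward, calculate E(t) = F(t) − F(tmin) in each ECM-only well. Report D = F(0) − F(tmin) separately. Any crosslinking before tmin remains unresolved.
6. Plot B(t) against time alongside S(t) + E(t).
7. Add D to each blend's plateau as a rough check. If the conclusion changes, report the difference as unresolved, since the actual loss within a blend is unknown.
8. Test gelation separately, because ECM can gain fluorescence without setting.

She should not treat blend minus ECM as silk crosslinking. The components may not be additive, since silk could reduce the loss or crosslink with ECM, and these readings cannot separate the two.

Support for this procedure comes from one ECM source, so tendon may differ. Varying peroxide with and without HRP would identify the source of any dip. If none appears, ordinary subtraction will do.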